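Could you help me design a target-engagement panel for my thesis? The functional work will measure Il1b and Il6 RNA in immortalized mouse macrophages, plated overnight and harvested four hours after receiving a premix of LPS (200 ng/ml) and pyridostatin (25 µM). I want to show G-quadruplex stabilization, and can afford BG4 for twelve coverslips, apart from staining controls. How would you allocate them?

Start with the premix, since it means that the drug and the challenge reach the cells at the same moment. An experiment built to reveal a downstream consequence isn't always able to reveal the initial event. If that event disrupts the process that generates the target, the consequence can outlast the physical evidence.

Something like this may occur with quadruplexes, if stabilizing them stops LPS-driven transcription and lets the DNA strands close again. The mechanism remains open. What is established for this line is that the premix gives essentially no BG4 increase while strongly inhibiting cytokine induction, and that giving LPS first also prevents the increase. Twelve coverslips spent on LPS with and without ligand would suggest that your compound misses its target.

Run three independent experiments of four coverslips each. The essential two are vehicle and 25 µM pyridostatin, both free of LPS, fixed at four hours. The other two, LPS alone and the premix, will show whether the increase disappears in your hands.

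Within each experiment, divide mean BG4 intensity per nucleus for ligand alone by that for vehicle. Lead the panel with those three ratios. If all exceed one, state that they support stabilization at the assay dose in unstimulated cells, without claiming that quadruplexes stay elevated during co-treatment.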